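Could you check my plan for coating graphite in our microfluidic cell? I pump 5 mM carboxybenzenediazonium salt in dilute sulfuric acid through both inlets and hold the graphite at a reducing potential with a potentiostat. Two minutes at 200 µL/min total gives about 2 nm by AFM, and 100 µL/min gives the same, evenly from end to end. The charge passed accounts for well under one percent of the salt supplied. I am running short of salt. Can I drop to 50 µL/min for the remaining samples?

Thicknesses like yours arise when the electrode reduces diazonium right at its surface and the growing film gradually blocks further electron transfer. With reagent in ample supply, potential and time govern growth, and the pump setting matters little.

Slowing down becomes risky when iodide is the reducing agent. Iodine then forms alongside the aryl radicals and can accumulate enough to trap them, apparently leaving as little as a monolayer. Your electrons come from the potentiostat, and your feed contains no iodide, so there is no iodine to accumulate. You have no need to search for a peak in thickness against flow.

Go ahead at 50 µL/min. You will still consume only a small fraction of the salt passing through. Keep the concentration, potential and two-minute duration unchanged, and clear any bubbles before starting. Record the current, rinse as before, and check the first sample by scratching to bare graphite and measuring the step at your usual position. If you later want a different thickness, adjust the potential or the grafting time.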